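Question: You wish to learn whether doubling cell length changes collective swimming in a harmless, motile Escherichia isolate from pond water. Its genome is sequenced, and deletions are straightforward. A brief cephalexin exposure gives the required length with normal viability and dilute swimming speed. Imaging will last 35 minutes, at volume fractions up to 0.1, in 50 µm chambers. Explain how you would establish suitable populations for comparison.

Model answer: General poisoning by the antibiotic is unlikely, given the normal viability and speed. Both of those describe individuals, however, and the experiment concerns interactions. A manipulation can leave each cell's performance intact while changing whether cells cling together, so that two variables differ where only one was intended.

In laboratory E. coli, cephalexin elongation can strongly enhance autoaggregation through Antigen 43, and dense comparisons then need a validated deletion of its gene, flu. In that background, on limited evidence, longer cells show weaker or equal collective motion. The enhancement is unexplained, so for this isolate it is only a suspicion. If it occurs, aggregates might raise velocity correlations and falsely suggest that length favours coordination, although the bias could differ.

I would hold treated and untreated cells at 0.1 for 35 minutes, and compare settling and microscopic appearance. Dispersed cells would need no modification. If they clumped, I would search the genome for flu and other adhesin genes, find which deletion abolishes clumping, and use that mutant for both lengths. I would require it to match the parent's collective motion and chemotaxis when untreated, and to swim normally and stay dispersed when elongated, before comparing lengths at equal volume fraction.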